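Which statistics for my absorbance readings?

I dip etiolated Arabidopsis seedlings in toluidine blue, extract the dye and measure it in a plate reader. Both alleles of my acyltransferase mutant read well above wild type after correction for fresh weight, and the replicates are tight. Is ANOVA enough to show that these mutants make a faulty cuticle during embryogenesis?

Best answer: No statistic can date that defect, because leaky seedlings can grow from embryos that exclude dye normally. Dissect out uninjured, fully expanded embryos before they dry, matching stages across genotypes. Avoid young ones, as even wild type only begins sealing around mid torpedo. Give them one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20, wash five times in water, and count the blue ones among many. An excess over wild type supports your claim. Score visually, since your reader would need separate validation for embryos.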